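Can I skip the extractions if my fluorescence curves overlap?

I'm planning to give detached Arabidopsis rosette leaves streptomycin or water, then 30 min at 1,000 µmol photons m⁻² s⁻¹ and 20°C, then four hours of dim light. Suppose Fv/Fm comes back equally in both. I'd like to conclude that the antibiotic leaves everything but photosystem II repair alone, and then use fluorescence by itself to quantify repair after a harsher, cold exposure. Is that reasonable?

Leaves with the same Fv/Fm can hold different amounts of zeaxanthin. In detached Arabidopsis leaves, streptomycin slows zeaxanthin epoxidation after your moderate treatment while Fv/Fm matches the water controls. This happens even though the epoxidase is nuclear-encoded. After severe light stress in the cold, the drug largely stops reconversion, so your second experiment is the more affected one.

Keep the extractions in both. Prepare separate treated and control replicates for before exposure, its end and several recovery times, running to 4 h for moderate stress and 16 h for severe. Darken each for 5 min, read Fv/Fm and freeze in liquid nitrogen. Extract in acetone, centrifuge, filter and quantify zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) by reversed-phase HPLC. The de-epoxidation state is 100 × (Z + 0.5A)/(V + A + Z).

Expect the streptomycin leaves to be roughly ten percentage points higher at 4 h in the moderate run, and to stay high after the cold one. When you see that, report the pigment curves beside Fv/Fm and describe the recovery gap as blocked repair confounded by zeaxanthin retention.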